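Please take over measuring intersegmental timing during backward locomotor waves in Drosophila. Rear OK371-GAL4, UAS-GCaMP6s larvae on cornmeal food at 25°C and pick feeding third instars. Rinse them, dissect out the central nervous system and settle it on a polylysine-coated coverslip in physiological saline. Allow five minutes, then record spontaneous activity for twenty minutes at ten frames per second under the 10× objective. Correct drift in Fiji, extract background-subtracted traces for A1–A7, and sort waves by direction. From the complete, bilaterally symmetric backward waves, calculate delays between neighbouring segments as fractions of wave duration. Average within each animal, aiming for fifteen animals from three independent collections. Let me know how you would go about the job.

My first concern is that GCaMP6s is slow relative to the delays between segments. A lag shared by all segments subtracts out, but would it be shared? Brighter segments cross a fixed intensity threshold earlier, so brightness could masquerade as timing. Timing each burst against its own amplitude removes most of that effect. Differences in burst shape could remain, which makes these delays in calcium activity, a reasonable measure for the question.

I also wonder whether ten frames per second is enough. If a wave takes roughly one to several seconds, neighbouring delays should span roughly two frames or more, and the smooth rises allow interpolation. Dividing by wave duration makes fast and slow waves comparable, provided duration uses the same landmarks and does not include the indicator's long decay.

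OK371 labels glutamatergic neurons broadly, and motor neuron dendrites can cross segment boundaries, so neighbouring traces may mix slightly. The repeating pattern should still be resolvable at 10×. Isolation removes sensory feedback and slows the rhythm, but nothing here is being calibrated against intact crawling. Isolated cords also readily produce backward waves, and keeping complete, symmetric ones excludes partial waves and turning-like activity.

I am fairly confident in the plan and would go ahead as written. I would rear, dissect and mount the larvae as described, wait five minutes and record for twenty. After drift correction, I would extract background-subtracted traces from both sides of A1–A7, time each burst at half its rise, and retain complete, symmetric waves running from A1 to A7. I would divide each neighbouring delay by the A1-to-A7 interval, average within animals, and report the fifteen animals from three collections as a description of fictive backward locomotion.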